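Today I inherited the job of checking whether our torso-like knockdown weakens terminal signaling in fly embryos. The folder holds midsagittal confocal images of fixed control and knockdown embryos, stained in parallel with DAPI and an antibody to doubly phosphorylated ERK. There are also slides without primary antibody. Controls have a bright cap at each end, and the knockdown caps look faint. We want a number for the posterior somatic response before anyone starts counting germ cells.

I should measure the posterior cap against the trunk in each embryo and compare the groups in the ordinary way.

I would hesitate if these were images of strongly expressed GFP:Grp1[PH]. That lipid sensor can remain enriched at the poles after Torso signaling is gone, possibly because it binds other lipids when PIP3 runs low. For that readout I would need membrane-to-cytoplasm ratios from individual buds in movies aligned on mitosis. But my signal comes from an antibody applied after fixation. There is no overexpressed lipid-binding domain to settle elsewhere, and the early polar caps of phosphorylated ERK depend on Torso. Fainter caps can be read as weaker signaling.

Here is my order of work.

1. I will hide the group labels and use DAPI to select embryos at the same syncytial blastoderm stage, before other ERK domains appear in the trunk.
2. I will confirm that acquisition settings match, and exclude damaged, tilted or saturated specimens.
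3. I will draw a cortical region of fixed size at the posterior, leaving out the pole cells, and a matching region at mid-length. Placing both by anatomy keeps brightness from steering my hand.
4. I will subtract the background estimated from the slides without primary antibody, then divide the posterior mean by the trunk mean. If the corrected trunk values are too near zero for stable division, I will use posterior minus trunk throughout.
5. I will plot one point per embryo and compare groups with a Mann–Whitney test, reporting the difference in medians as well.

If the knockdown values are lower, I will report reduced posterior ERK activation. That answers the question I was given, and the existing images are enough to do it.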